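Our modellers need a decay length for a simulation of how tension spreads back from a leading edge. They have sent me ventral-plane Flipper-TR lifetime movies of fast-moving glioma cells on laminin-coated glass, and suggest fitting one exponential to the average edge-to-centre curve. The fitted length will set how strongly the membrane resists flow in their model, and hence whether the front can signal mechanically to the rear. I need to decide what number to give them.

An exponential would latch onto the steep first 1–2 µm, and the model would then confine tension far too tightly. That drop persists without actin dynamics. It most likely marks the change from free membrane at the outline to adhered membrane, which reads some 0.25 ns lower. What the modellers need is the gentler, near-linear decline behind it, spanning roughly 10 µm.

I will keep sectors advancing faster than 0.2 µm/min and bin them to at least that depth. Then I will request cells of matching shape, preferably on micropatterns, given 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. A second plane 3 µm higher will give our own top-bottom difference.

Untreated minus arrested, at every distance, is the curve to model. I will report its slope and reach past the point where the arrested profile flattens. Meanwhile, any provisional fit omits the first 2 µm. Retracting sectors should be flat beyond there, which gives me a check. Turning the slope into tension units must wait for a calibration in this line.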